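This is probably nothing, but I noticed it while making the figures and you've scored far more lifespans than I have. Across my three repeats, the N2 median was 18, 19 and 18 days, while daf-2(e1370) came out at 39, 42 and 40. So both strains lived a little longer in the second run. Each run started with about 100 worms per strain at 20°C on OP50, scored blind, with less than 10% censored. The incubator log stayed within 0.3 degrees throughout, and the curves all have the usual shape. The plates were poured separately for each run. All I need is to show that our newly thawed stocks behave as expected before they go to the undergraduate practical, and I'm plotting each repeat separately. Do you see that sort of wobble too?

That much wobble is entirely normal, and your repeats are tight by lifespan standards. N2 at 18 to 19 days and daf-2(e1370) at 39 to 42 are just what you'd expect at 20°C, and the extension is about 2.2-fold every time.

Both strains rising together suggests a small shared difference, such as the plate batch or lawn. A day is also within ordinary sampling noise, especially if you score every other day, so there is nothing to chase or repeat.

Keep plotting the repeats separately, with the medians and numbers scored and censored in the legend, and send the stocks to the practical. Just remind whoever maintains them to keep daf-2 at 15°C, since a warm teaching lab can push the larvae into dauer.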